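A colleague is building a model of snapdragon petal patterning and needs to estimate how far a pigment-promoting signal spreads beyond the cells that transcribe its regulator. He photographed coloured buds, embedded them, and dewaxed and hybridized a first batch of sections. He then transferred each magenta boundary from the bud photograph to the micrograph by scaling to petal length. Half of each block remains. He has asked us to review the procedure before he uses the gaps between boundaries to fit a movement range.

The gaps should not go into the model yet. Petals curve and shrink unevenly, so transferring a boundary by scaling can create an offset that the model would interpret as movement. A better reference may be sitting in the remaining blocks. Snapdragon pigment can persist in wax and disappear only once dewaxing and hybridization begin. The first slides have lost that record, but he can cut more.

1. He should section across the magenta edge, mount and dry a trial ribbon, and view it unstained in brightfield. Colour should occupy the expected epidermal layer, leave pale regions clear and agree between successive sections.

2. Most importantly, he must photograph every section destined for hybridization while it is still in wax. He needs wide and close views containing veins or distinctive cells, constant exposure and white balance, and a record of position and orientation. Nothing should enter solvent until those pictures have been checked.

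3. He can then hybridize normally, including a sense control to distinguish remaining pigment from signal, and capture the identical fields.

4. Each pair should be aligned on anatomy. Using the colour and expression edges would erase the very distance he wants.

5. He should mark each edge without seeing the other and count the epidermal cells separating them in several flowers. The mismatch at landmarks left out of the alignment gives his error, and gaps below it cannot support a movement range.

6. Before fitting a range of a few cells, he must compare the retained pattern with fresh tissue. Retention is known only qualitatively, and its positional accuracy has not been established. If the colour is absent or smeared, he should use fresh photographs with landmarks identifiable in sections and accept coarser resolution.

Even a reliable gap need not mean movement. Pigment may remain from an earlier, wider expression domain, so he should also examine younger buds.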